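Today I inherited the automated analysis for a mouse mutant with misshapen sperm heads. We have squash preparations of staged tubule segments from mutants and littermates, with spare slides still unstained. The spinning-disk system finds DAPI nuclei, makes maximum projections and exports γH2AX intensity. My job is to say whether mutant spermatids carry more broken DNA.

If the heads are misshapen, the acrosomes may be too. That matters because anti-γH2AX might bind the developing acrosome, and projection would lay that signal over chromatin. I could mistake altered shape for damage. Omitting the primary would erase both signals, and sex bodies prove only that the intended target is recognized.

The cross-reaction has never been confirmed, and some labs see nothing in round spermatids, so my first task is to look. I'll add peanut agglutinin at about 5 µg/mL when staining the spares, exclude bleed-through, and examine unprojected planes 0.3 µm apart at each stage, starting with normal littermates.

Where γH2AX traces the acrosome, the software should score DAPI minus the acrosome mask, dilated by our measured blur. Other stages keep the full nucleus. I must match steps, since remodeling produces real γH2AX around steps 9–12.

I'll compare each animal unmasked, masked and with a wider margin, logging excluded volume and unscorable cells. Any surviving difference needs another γH2AX antibody and TUNEL.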